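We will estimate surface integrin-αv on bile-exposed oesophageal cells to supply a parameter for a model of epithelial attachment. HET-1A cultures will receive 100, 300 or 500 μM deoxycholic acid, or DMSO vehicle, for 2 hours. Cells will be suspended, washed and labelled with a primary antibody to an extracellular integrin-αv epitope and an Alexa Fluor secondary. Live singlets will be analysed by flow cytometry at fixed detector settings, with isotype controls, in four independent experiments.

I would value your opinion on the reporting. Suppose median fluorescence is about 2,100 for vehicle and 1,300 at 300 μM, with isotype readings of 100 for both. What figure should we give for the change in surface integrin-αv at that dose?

The design suits a relative estimate of surface protein. An antibody applied to live, intact cells reports the exposed pool, and fixed detector settings make the medians comparable. Background should be subtracted before taking the ratio, giving specific signals of 2,100 − 100 = 2,000 for vehicle and 1,300 − 100 = 1,200 for treated cells. The ratio is 0.60. Using the raw medians would slightly understate the loss, at 38%.

I considered whether deoxycholic acid might hide the epitope by changing the integrin's shape while leaving it on the surface. However, 300 μM is roughly a tenth of the concentration at which it forms micelles, and deoxycholate is mild enough that many proteins retain antibody binding at far higher levels. The cells are also washed before labelling, so any change would have to persist without the bile acid and involve this particular epitope. Unless you have deliberately chosen a conformation-specific antibody, that is too unlikely to alter the estimate.

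Calculate the corrected ratio within each of the four experiments and give the mean with its confidence interval, so that the model carries the variation between experiments. On the values supplied, report a 40% reduction in surface integrin-αv on live cells after 2 hours at 300 μM, and enter 0.60 relative to vehicle as the model parameter.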